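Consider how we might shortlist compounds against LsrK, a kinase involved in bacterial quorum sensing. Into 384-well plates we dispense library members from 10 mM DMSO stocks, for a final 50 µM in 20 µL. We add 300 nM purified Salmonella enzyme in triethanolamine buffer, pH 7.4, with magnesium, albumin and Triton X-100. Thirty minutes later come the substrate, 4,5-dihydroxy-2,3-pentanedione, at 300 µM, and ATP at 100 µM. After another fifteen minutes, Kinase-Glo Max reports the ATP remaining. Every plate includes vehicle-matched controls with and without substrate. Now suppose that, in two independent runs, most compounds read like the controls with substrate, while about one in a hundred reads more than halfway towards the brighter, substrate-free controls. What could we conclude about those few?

Let's follow the light. Active LsrK consumes ATP, so a brighter well means less consumption. Could DMSO blur that? Going from 10 mM to 50 µM gives us 0.5%, which kinases and this detection reagent generally tolerate. The controls contain the same amount, so any small effect is already built into our window and cannot single out one compound in a hundred.

What about the compounds interfering with detection? Luciferase inhibitors and coloured quenchers usually dim the signal, so they would hide hits. A false hit would need to raise the light substantially, which is much less common. We might also worry about aggregates sequestering the enzyme, but Triton and albumin make that an unlikely general explanation, although individual reactive compounds could still slip through.

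We can therefore shortlist these few as reproducible primary LsrK inhibitor hits, reducing substrate-dependent ATP consumption by more than half at 50 µM under these conditions. Next we would run dose–response curves from fresh material, include enzyme-free wells with ATP, and confirm by measuring ADP or phosphorylated product. Binding mode, selectivity and effects on quorum sensing in cells are questions for that follow-up.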